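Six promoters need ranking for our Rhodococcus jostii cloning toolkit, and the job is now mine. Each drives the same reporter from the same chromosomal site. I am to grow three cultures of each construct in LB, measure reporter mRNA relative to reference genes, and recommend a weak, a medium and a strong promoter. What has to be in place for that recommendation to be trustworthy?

The host is Rhodococcus, with its mycolic acid envelope, so the whole ranking hangs on getting RNA out of eighteen difficult pellets. My instinct would be steel beads, but the 1–3 mm ones rarely give visible rRNA from this genus, even ahead of a good column. I could end up with most replicates missing. Lysozyme followed by TRIzol LS is no safe fallback, as there is a strain in which it is known to fail. Strong lysozyme followed by RNA Solo gives both ribosomal bands nearly every time, so I'll build around that.

1. I'll harvest all cultures at the same growth stage, taking about 10 mg of wet cells each. LB cultures extract reliably, so I don't expect to need SDS. The Tween 80 and saline washes are for oil-grown cells.
2. I'll resuspend each pellet in 100 µL of lysozyme at 40 mg/mL and allow a full hour at 37 °C. That may be more than is strictly required, but it is the treatment known to work.
3. I'll purify on RNA Solo silica columns and treat with DNase. Every construct carries reporter DNA, which could flatter a weak promoter, so each sample also gets a reaction without reverse transcriptase.
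4. I'll put all eighteen preps on a gel. The 23S:16S ratio should generally sit near 1.5. Anything under 1 may be degraded, and I'll prepare that sample again.
5. I'll reverse transcribe equal inputs, check primer efficiencies, and compare normalised reporter levels across the independent cultures.

Whether mRNA levels drift during the digestion is an open question. I'll time every tube identically, spread the constructs across extraction batches, and choose three promoters that are well separated, so that the recommendation doesn't rest on a close call.

Today I'm ordering lysozyme and RNA Solo, with enough spare columns for a few repeats.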